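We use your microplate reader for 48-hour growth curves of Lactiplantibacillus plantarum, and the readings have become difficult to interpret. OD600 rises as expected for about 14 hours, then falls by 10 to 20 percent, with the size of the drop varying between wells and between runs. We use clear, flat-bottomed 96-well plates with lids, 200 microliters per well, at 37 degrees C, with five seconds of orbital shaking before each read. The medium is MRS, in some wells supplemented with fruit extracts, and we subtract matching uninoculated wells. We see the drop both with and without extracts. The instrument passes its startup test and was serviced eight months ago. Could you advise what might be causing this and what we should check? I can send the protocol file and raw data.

The most likely cause is cells settling and clumping as the culture enters stationary phase. By 14 hours, L. plantarum has acidified MRS to around pH 4 and often aggregates. Five seconds of shaking will not resuspend it, so the beam passes through an uneven layer that differs between wells.

To check, read a plate at the end of a run, inspect the well bottoms and lid, then pipette several wells up and down without making bubbles and read again. Change only one thing between reads. These are the possibilities, in order of likelihood:

- If mixing restores the OD or brings replicates together, the cause is settling. Try 30 to 60 seconds of stronger shaking before each read, double orbital if available, and use multipoint reading. Continuous shaking is another option, but the added aeration can alter growth.
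- If swapping in a dry, warm lid changes the readings, or the outer wells are worst, suspect condensation or evaporation. Set the lid heating 1 to 2 degrees above the plate temperature if your model allows, and fill the perimeter wells with sterile water.
- If the drop appears only after subtraction, the blanks are drifting. MRS can darken during incubation, and its color also changes with pH, so plot raw sample and blank values separately.
- If the OD stays low after mixing and the blanks are steady, there may be some real lysis or cell shrinkage. Compare microscopy and plate counts at 14 and 48 hours, bearing in mind that clumping also lowers counts.

An instrument fault is unlikely given the normal rise and consistent timing. Your early growth rates and lag times should still be usable, but dense MRS cultures exceed the linear range, so measure final biomass on a mixed sample diluted about tenfold.

Please do send the protocol file and unsubtracted data, with a plate map and a photograph of the plate from below.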